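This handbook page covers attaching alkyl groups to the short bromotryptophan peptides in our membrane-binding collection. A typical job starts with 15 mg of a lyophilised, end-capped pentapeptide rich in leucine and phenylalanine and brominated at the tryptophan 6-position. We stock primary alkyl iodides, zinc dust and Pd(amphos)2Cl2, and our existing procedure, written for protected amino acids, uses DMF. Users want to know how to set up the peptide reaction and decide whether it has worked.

Hydrophobic pentapeptides can dissolve poorly in neat DMF, and poor dissolution goes with stalled Negishi coupling and heavy loss of bromine. Solvent choice therefore comes first, since heat and extra reagents are unreliable remedies.

1. Check that a little peptide dissolves in 3:2 DMF/DMSO at working concentration. DMSO improves solubility but performs best as the minority solvent, possibly because it coordinates the metals. A 3:1 mixture can work even with some solid remaining. These ratios rest on narrow evidence, so compare both on a small scale when you can.
2. Stir zinc in 2% aqueous HCl for about four minutes to remove surface oxide. Rinse quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for one hour, store it under argon, and redry for 30 minutes before use, because water destroys organozinc reagents.
3. Dissolve the peptide in the anhydrous mixture and degas with argon for 30 minutes to remove oxygen.
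4. Place zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon. Add solvent, iodide (four equivalents) and then the peptide solution. With protected iodoalanine, use two equivalents to ease purification.
5. Purge for five minutes, seal, and stir vigorously at 40 °C for 24–48 hours, keeping the zinc suspended.
6. Cool, centrifuge out the solids and purify by reversed-phase HPLC.
7. Integrate product, bromide and debrominated peptide separately in the crude LC-MS trace at 220 nm, because conversion alone hides failure. The debrominated peptide is 78 Da below the bromine-79 starting material. Aim for 80–90% product and under 10% debromination, and revisit solubility and dryness if you fall well short.
8. Confirm purity by NMR, since the alanine by-product of iodoalanine can co-elute unseen.

Expect 7-bromo peptides to react less readily and methionine peptides to risk extensive debromination. Free termini and longer chains are untested.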